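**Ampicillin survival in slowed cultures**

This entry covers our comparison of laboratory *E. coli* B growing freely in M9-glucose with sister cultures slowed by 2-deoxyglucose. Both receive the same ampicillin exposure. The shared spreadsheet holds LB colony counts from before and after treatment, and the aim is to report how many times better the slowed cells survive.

Rich agar can undercount fast-grown survivors by tens of times while barely affecting slowed ones, inflating apparent protection.

1. Wash and resuspend in each culture's own drug-free medium, where damaged cells can recover.
2. Make at least three tenfold series in it, reaching sterile wells to bracket the count.
3. Incubate through lag plus 28 doublings, so single cells show.
4. Read a most probable number table, and divide by matching pretreatment counts to obtain survival.
5. Trust plates only where they agree, checking every condition, because evidence across strains is thin.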